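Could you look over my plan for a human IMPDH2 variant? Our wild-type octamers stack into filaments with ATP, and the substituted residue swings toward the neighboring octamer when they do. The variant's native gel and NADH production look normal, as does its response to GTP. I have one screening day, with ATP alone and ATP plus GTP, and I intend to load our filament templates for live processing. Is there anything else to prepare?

Set up live processing for free octamers first. A residue that reorients on stacking belongs to the interface, and that matters more here than your normal assays. Octamers can work without stacking, and native bands do not establish filaments in ice, so your templates could overlook most of the protein.

Beforehand, melt the variant alongside wild type and a nonpolymerizing control, if you have one. Take variant Tm minus wild-type Tm. A clearly negative difference is another warning, although it may reflect domain destabilization. Check that both nucleotide mixtures leave the protein soluble.

On the day, blob-pick at octamer dimensions with a box 1.5–2 times the longest axis. Include a larger pick for stacked pairs and leave helical symmetry off. Examine micrographs and reference-free classes for each mixture separately, and enable tracing wherever you see filaments. You may well see some, since the evidence for predicting their loss is limited.

Bring wild-type grids matched for buffer and concentration. If only the variant lacks filaments, follow up with a concentration series or mass photometry.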